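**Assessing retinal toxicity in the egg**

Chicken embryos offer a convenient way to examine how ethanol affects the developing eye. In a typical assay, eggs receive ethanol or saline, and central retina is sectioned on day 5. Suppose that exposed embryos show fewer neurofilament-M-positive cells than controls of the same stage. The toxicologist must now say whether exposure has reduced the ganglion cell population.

That decrease could reflect reduced neurogenesis generally. Neurofilament-M, like the RA4 antigen, is expressed for a time by developing retinal neurons of every class, and neither an elongated outline nor proximity to the vitreous establishes identity.

Label neighboring sections for Hu C/D and Prox1, then compare the numbers of Hu-positive, Prox1-negative cells at equal distances from the optic nerve head. If the assay extends to day 6, also remove cells containing choline acetyltransferase, since cholinergic amacrine cells may otherwise be included. Later endpoints require a more specific, validated marker such as Brn3a.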